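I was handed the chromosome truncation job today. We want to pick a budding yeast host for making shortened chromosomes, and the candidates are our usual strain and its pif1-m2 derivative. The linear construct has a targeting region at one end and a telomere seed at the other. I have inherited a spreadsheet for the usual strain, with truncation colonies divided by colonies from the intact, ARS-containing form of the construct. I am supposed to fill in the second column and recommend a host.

What does my denominator need to do? It should report competence equally well in both hosts. The intact construct needs no repair, but it keeps its seed, and a circle like that can give no colonies in pif1-m2. A zero would leave me without a ratio. A low count would be more treacherous, because I might recommend the mutant on the strength of an inflated number.

So I need a CEN/ARS plasmid with the same marker and no telomeric repeats. I will split each batch of cells between 100 ng of that and 100 ng of linear construct, correct both counts for the fraction plated, and divide linear by circular.

I also have to redo the first column. If the new plasmid transforms better, every ratio drops, so the inherited values are not comparable. That means both hosts, in at least three independent experiments.

The warning rests on one vector in S288C, and the seed is only the likely culprit. I will pilot both circles in both hosts to see how ours behaves.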